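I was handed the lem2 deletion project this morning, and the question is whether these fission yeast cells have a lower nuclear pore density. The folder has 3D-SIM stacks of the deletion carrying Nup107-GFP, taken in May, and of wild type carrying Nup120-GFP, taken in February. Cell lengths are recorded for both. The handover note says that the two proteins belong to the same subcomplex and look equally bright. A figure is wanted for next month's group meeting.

I can't plot one folder against the other, because genotype changes together with marker and date. Different nucleoporins can give consistently different counts, and the similarities in the note don't protect against that. I can't even guess the direction.

So my first job is getting a Nup107-GFP wild type. I'll establish its baseline from independent cultures, with the Nup120-GFP strain next to it. The evidence on these offsets is slim, and that will show me ours.

Every session will also include the deletion, with cells matched for cycle stage. I'll check spot detection by eye, freeze the settings, and calculate density as spots over convex hull area. I need to watch for lobed nuclei, which a hull would misrepresent.

The figure will show, for each replicate, deletion density divided by that session's mean Nup107-GFP wild-type density. February's numbers stay out of the denominator.

If the ratios fall below 1, I'll look at background-subtracted fluorescence per area in the raw images, since a steady signal could mean clustered pores. Any confirmation with Nup120-GFP needs its own mutant and control pair.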